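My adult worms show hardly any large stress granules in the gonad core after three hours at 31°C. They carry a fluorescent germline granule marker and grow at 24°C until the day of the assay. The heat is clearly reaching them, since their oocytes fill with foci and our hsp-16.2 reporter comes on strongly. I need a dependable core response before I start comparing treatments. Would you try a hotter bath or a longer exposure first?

Rear the next batch at 20°C from hatching, then repeat the same heat shock. Growth at 24°C, although customary for germline transgenes, almost eliminates large core granules while sparing both of the responses you used as controls. After cooler rearing, expect roughly nine in ten heated animals to have them if you image immediately. Should your marker fade at 20°C, switch to a TIAR-1 knock-in or CGH-1 staining. Support for this comes from only one heat regimen, so confirm it by putting plates from both rearing temperatures in the same bath.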